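A fluorescent tag alone can kill cells whose protein quality control is faulty, probably by straining them with extra protein. If survival with a test protein is divided by survival with the tag, these fragile cells can look as robust as healthy ones.

A fluorescent tension sensor with an anchor deleted should report no force. In tissue it can report more than the complete sensor, possibly because its shape changes, so the corrected tension comes out negative. In both examples, the chosen blank makes a contribution that the arithmetic removes.

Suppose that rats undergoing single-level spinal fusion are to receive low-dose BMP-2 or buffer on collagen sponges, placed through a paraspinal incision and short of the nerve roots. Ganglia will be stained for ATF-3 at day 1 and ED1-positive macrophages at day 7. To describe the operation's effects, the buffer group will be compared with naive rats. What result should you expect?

Again the blank is an intervention, so its own effects can pass for background.

| Part | Cells | Sensor | Rats |
|---|---|---|---|
| Presumed blank | Tag | Truncated sensor | Buffer sponge |
| Its contribution | Cell death | Higher reading | Extra macrophages |
| What is understated | Vulnerability | Tension | Whole implant's effect |

Expect both stains to rise, with the macrophage count overstating what the operation does. The parallels suggest where to look, but the behaviour of the two markers has to be learned.

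Collagen wetted with buffer can bring macrophages into nearby ganglia and nerves, probably without direct contact. Surgery alone can induce equally strong ATF-3 with less macrophage accumulation, so seeing both rise does not show that injury explains both. Add a group with the same surgical exposure and no sponge. Count ED1-positive cells per area in ganglion and nerve at day 7. Compare this group with naive rats for the operation's effect, and with the buffer group for the soaked sponge's.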